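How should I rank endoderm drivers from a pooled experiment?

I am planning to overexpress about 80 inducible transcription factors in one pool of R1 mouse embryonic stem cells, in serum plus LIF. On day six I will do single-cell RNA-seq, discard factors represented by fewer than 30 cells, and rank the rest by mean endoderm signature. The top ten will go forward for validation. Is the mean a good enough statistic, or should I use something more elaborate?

Your collection day matters more than the statistic. Under these conditions, strong factors often reduce net growth and raise cell death, and some have almost disappeared within three to five days. Your 30-cell cutoff could therefore remove the very drivers you want. Their cells may be differentiating or simply suffering from overexpression, but either way you cannot rank cells that are missing from the sample.

Many potent factors reshape the transcriptome within 24 hours, and a harvest at that point recovers more hits than a late one. Make it your main sample, and keep a smaller late one for factors that take longer to turn on endoderm genes.

At each time, score the distance of each factor's cells from controls, and use your signature to see which are heading toward endoderm. Print the cell count next to every score. List factors below the cutoff as unresolved at that time, since scarcity does not show inactivity.

Build your top ten from the day-one ranking plus any slow responders, and send strong early hits for individual validation even if they are gone by day six.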